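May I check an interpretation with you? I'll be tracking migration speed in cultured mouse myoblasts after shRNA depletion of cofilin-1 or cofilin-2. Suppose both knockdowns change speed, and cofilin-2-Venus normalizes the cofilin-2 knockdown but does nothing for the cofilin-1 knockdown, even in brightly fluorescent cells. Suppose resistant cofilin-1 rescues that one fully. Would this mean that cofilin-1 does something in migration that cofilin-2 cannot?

It would mean that cofilin-2-Venus did not replace cofilin-1 at the dose you delivered. Native cofilin-2 would remain untested. Its relative ADF, when fused to a fluorescent protein in cultured rat tumor cells, gives this same pattern, yet untagged ADF does replace cofilin-1 in migration there. The tag might hamper the protein, or the constructs might differ in output. How often other fusions do this is unknown, so yours needs a direct check. Neither bright cells nor correction of the cofilin-2 knockdown provides one.

Here is how I would settle it.

1. Remove Venus from your shRNA-resistant cofilin-2 construct, leaving the rest of the vector alone. The interpretation depends chiefly on this reagent.
2. In one session, track control-shRNA cells and cofilin-1-depleted cells given empty vector, cofilin-1, cofilin-2-Venus or untagged cofilin-2.
3. Verify that untagged cofilin-2 also normalizes the cofilin-2 knockdown.
4. Immunoblot matching cultures with a cofilin-2-specific antibody, so that you see both forms together and can compare them with the endogenous level.
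5. Assess speed by itself. Persistence, adhesion and the reverse replacement each need a separate judgment.

If untagged cofilin-2 restores speed, abandon the claim that only cofilin-1 can do this job, and continue without the tag. Describe the result as substitution at the expressed level, because endogenous amounts might not suffice. If the blot shows more untagged protein than fusion, equalize them before saying that Venus caused the failure.

If untagged cofilin-2 fails too, although it is adequately expressed and repairs its own knockdown, and cofilin-1 still rescues, you can report a cofilin-1-specific role in migration speed. That is a real possibility, since some swaps fail with or without a tag.

Until you have that comparison, name cofilin-2-Venus in your conclusion and make no claim about the native protein.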